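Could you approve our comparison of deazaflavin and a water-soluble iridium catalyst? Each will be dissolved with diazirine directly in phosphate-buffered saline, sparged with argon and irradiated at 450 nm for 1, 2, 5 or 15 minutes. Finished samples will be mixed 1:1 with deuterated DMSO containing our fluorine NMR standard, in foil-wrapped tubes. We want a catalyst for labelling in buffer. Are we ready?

Most people would ask about oxygen quenching, but your argon covers that. What caught my eye was one solvent mixture applied to dissimilar candidates, since a shared condition can handicap one of them. Incubation on ice does this to an antibody against the protein BAK, allowing it to block the human version while hiding its activity against the mouse one.

Deazaflavin is underrated in DMSO-rich reactions because it converts DMSO to dimethyl sulfone and breaks down faster. However, that requires light and DMSO together. Yours arrives after irradiation, in darkened tubes, when the conversion has already happened in your intended medium.

Go ahead as written. Sparge for 10 minutes, irradiate in buffer, then add the DMSO and calculate conversion from the diazirine-to-standard ratio against the usual dark control.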